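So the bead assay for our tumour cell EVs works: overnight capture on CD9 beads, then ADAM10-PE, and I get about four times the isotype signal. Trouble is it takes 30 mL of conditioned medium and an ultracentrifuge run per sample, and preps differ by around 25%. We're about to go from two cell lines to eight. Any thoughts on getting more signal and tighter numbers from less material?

I'd drop the ultracentrifuge and capture directly from cleared medium, since pellet recovery is probably your largest source of loss and variation.

1. Condition in less volume, such as 6 to 8 mL per T75 for 48 hours in EV-depleted medium. Record cell number and viability at harvest.

2. Clear at 300 g for five minutes and 2,000 g for 15, then freeze single-use aliquots in low-binding tubes.

3. Use fewer beads, around 3,000 to 6,000 per test, so that each catches more EVs and stains brighter. Keep them mixing overnight and collect at least 1,000 singlets.

4. From one harvest, compare 100 µL and 500 µL of neat medium, 5 mL concentrated to about 150 µL on a 100 kDa filter, and your usual pellet. Choose the smallest input that gives a clear signal and still falls with dilution.

5. Titrate the PE antibody and wash in filtered PBS with 0.1% BSA. Use beads in unconditioned medium as your blank.

For eight lines, run duplicates from three harvests, normalise to cell number, and include a frozen reference pool in every run. Check CD9 on each line's EVs first, because low CD9 will look like low ADAM10. If it varies, use mixed CD9, CD63 and CD81 capture, with a parallel tetraspanin stain for loading. Add size exclusion only if concentrating raises the background.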